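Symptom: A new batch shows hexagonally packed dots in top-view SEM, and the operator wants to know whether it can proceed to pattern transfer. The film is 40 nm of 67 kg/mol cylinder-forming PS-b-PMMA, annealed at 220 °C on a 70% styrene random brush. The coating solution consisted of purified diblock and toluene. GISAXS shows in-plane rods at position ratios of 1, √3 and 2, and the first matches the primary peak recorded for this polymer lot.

Diagnosis: The cylinders are vertical, as expected on this brush.

The familiar brush values become unreliable when a large share of the film, around half, is homopolymer of about 1 kg/mol. Those small chains probably collect at the substrate and alter which arrangement is cheapest there. On roughly 70% styrene, such blends tend to give horizontal cylinders and mostly vertical lamellae, even at 300 nm thickness.

This film was cast from diblock and solvent alone, so it has no population of short chains to cause that reversal. The neat copolymer values apply: about 70% styrene for upright PMMA cylinders, and 55–60% for upright lamellae. The scattering agrees, because the first rod sits at the known primary position q*. Cylinders lying flat would put the dominant peak near 0.87q*.

Action: Calculate the row spacing as 2π/q*, and multiply by 2/√3 for the distance between cylinder centers. Remove the PMMA and continue to transfer with the routine inspection. The brush and anneal need no adjustment.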